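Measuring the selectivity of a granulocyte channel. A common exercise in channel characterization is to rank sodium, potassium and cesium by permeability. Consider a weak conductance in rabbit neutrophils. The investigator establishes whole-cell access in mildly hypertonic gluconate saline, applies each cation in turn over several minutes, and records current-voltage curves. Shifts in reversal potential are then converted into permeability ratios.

A reversal potential reflects every permeant ion, and gluconate permeates volume-regulated anion channels. In human and murine neutrophils, internal dialysis opens these channels even under hypertonic conditions, distorting apparent cation selectivity. One should therefore record through an amphotericin-perforated patch, where they remain essentially closed, or add 100 µM NPPB to each test saline after establishing that it spares the channel under study. Other species require checking. Restore external chloride late in a recording, controlling free divalents and junction potentials. If outward current rises, anions are still contributing.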